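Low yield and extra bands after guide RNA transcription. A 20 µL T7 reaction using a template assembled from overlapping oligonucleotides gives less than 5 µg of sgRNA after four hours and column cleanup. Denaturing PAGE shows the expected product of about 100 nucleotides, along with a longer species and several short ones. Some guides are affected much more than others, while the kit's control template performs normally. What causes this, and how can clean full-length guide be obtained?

The likeliest cause is the templates, since the normal control largely clears the reagents. Incomplete assembly and truncated oligos give wrong-sized products, while a poor starting sequence gives low yield and abortive transcripts. The longer species comes from either misassembled template or T7 extending RNA that has folded back on itself, which also varies by guide.

Run good and bad templates on a 3% agarose gel. If the bad ones are smeared or mixed, amplify with short outer primers and a proofreading polymerase for 15 to 20 cycles, then purify the correct band. If they look clean, check that each transcript starts with one or preferably two guanines, adding them if needed.

Repeat with your kit's short-transcript conditions, typically up to 1 µg of template at 37 °C, sampling at two, four and sixteen hours. Treat with DNase and heat in formamide before loading, since residual template and folded RNA can mimic longer products. If the upper band grows at the expense of full-length guide, suspect self-extension, stop earlier and scale up the volume.

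Check that your column retains 100-nucleotide RNA, which may require extra ethanol. Columns won't remove the longer species, so excise the correct band from 8 to 10% urea PAGE, elute and precipitate. For a few persistently difficult guides, synthetic sgRNA is usually cheaper than further troubleshooting.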